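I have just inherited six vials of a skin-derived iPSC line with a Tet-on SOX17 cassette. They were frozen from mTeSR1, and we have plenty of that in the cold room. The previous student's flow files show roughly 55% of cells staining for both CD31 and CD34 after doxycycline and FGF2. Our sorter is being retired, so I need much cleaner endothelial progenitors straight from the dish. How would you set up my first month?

Spend the first weeks moving the line into E8. Expanding in your spare mTeSR1 is convenient, but the medium cells experience before induction can affect final purity by tens of percentage points.

Thaw into mTeSR1 with Y-27632 overnight and allow recovery. Then divide the culture, keeping half as it is and giving half several passages in albumin-free E8. Three is a sensible first try, although no minimum is known.

Induce both in Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline for five days. On day 2, replate more sparsely and supply 25 ng/mL FGF2 until harvest. Raising FGF2 further is unlikely to help, because its effect levels off there.

Stain both cultures for CD31, CD34 and VE-cadherin on matching days from 5 to 8, including controls without doxycycline and without FGF2. Keep the mTeSR1 arm because the E8 advantage has been shown in just one embryonic line, and your iPSCs may gain less. If E8 wins, bank the adapted cells.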